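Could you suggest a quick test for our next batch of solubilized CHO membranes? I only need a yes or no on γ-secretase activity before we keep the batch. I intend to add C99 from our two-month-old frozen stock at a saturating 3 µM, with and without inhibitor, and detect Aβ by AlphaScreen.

Your frozen stock will do. Stored C99 has reportedly caused scatter at low substrate in an assay like yours, which matters when fitting a saturation curve, but activity at saturation stays high. You want a yes or no at 3 µM, and low-substrate scatter cannot overturn a clear positive there.

Run replicate reactions with and without inhibitor, include membranes known to be active, and dilute and read them all as usual. There is no need to purify new substrate. Keep the batch if it gives a strong signal that the inhibitor suppresses.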